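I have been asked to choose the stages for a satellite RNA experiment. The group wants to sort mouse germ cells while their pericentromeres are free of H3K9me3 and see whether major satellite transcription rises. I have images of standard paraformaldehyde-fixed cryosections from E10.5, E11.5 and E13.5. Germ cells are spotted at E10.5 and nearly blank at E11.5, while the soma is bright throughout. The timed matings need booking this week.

In routinely fixed E11.5 sections, germ cells can retain H3K9me3 and still stain as though they had none, even next to normal somatic nuclei. The E10.5 images do not reassure me, because that stage stains without extra treatment. I could be scheduling the whole experiment around an interval that does not exist, and then misreading unchanged RNA as silencing without the mark.

My instinct would be to unmask the antigen, but additional fixation is what preserves this signal. Nobody has established why. So I need to restain before choosing stages.

I will use cryosections, as paraffin is unreliable for H3K9me3, with E11.5 tissue (44–47 somites) fixed for three hours in ice-cold 4% paraformaldehyde. After thawing and washing in PBS, **I will post-fix the slides for 30 minutes at 37 °C**. Using 4% paraformaldehyde again seems sensible. The evidence for this step is qualitative, so I will check it against a slide given an inadequate ten minutes at room temperature.

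Then I will rinse in PBS, skip heat retrieval, and block in 2% BSA and 5% donkey serum in PBS for 30 minutes at room temperature. Primary antibodies go on overnight at 4 °C, pairing H3K9me3 with OCT4, or with TRA98 at E13.5. Secondaries and DAPI follow.

I also need fresh gonadal regions for spreads. I will pool them, dissociate for six minutes at 37 °C in a trypsin-like enzyme, and wash in PBS with 5% serum. The cells will dry slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100, pH 9.2, before staining.

At identical settings, I will compare germ and somatic mean intensities over whole nuclei and above-background, DAPI-dense regions. Smaller DAPI foci may just mean looser clustering.

Unless both preparations show absence, I will not call any stage H3K9me3-free. I expect a modest reduction, which would change the question we ask of the RNA.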